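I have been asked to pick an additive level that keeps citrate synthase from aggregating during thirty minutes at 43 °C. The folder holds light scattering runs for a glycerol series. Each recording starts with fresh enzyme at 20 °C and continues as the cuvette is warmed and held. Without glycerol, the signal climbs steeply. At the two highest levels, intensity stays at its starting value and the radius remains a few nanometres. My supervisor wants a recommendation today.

Can I trust these flat lines? They mislead when damage precedes the recording, as with a thawed sample whose aggregates have already formed and merely stopped growing. In that case I would have to spin the sample and measure what remained dissolved.

Here, though, the instrument watched fresh enzyme through the entire stress. Large aggregates could not have formed without raising the signal, as the control shows. The usual reading holds. I will recommend the lower of the two glycerol levels that stayed at baseline, for this temperature and duration.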